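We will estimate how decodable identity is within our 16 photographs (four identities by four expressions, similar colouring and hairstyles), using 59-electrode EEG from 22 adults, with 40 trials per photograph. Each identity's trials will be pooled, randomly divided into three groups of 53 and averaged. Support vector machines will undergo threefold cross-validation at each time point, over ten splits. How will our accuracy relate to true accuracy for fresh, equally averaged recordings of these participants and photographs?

Each fold trains on two averages per identity and tests on a third built from separate trials, so the test average acts much like a fresh recording. The same photographs appear on both sides, and the classifier may exploit their particular features. That would matter for a claim about unseen photographs, but our target recordings use these same 16 images, so those features will be equally available there.

Our accuracy should therefore be an approximately unbiased estimate of true accuracy at each time point, read against 25% chance. It may be slightly conservative for a classifier trained on all three averages. The ten splits reduce partitioning noise, and we will calculate uncertainty across the 22 participants.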